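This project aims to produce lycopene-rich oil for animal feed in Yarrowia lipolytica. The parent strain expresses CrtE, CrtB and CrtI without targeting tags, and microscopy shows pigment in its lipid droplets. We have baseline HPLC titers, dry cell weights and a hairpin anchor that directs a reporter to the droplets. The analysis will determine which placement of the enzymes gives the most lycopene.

The titer of a strain with several anchored enzymes reflects both their access to substrate and their apparent competition for a finite droplet surface. Gathering the whole pathway there can therefore yield far less than moving one enzyme. Evidence comes from few pathways and differs between laboratories, so we will test for a penalty in Yarrowia directly.

Candidates will be ordered by substrate hydrophobicity. CrtI leads because phytoene is a hydrocarbon, while the earlier substrates are charged. Any doubtful ranking will be resolved using ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), corrected for ionization at cytosolic pH. More negative values receive priority, with no fixed cutoff.

The first round will allow at most one anchored enzyme per strain. It will comprise the parent, inward-facing CrtI, cytosol-facing CrtI and cytosol-facing CrtE. CrtE will not face inward because it needs water-soluble substrates. CrtB has lower priority, since anchoring a middle enzyme can reduce output. Oriented anchors will lack one hairpin arm, retain the hinge containing proline and positive charges, and join a tolerated terminus.

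Before interpreting titers, we will verify droplet targeting by imaging and assess orientation by blotting gently prepared lysates after proteinase K treatment. Digestion indicates cytosolic exposure. Protection will count as indirect evidence of inward placement.

Only fusions that outperform the parent in replicate cultures will enter combinations. The primary measure for each combination will be its titer divided by that of the best single fusion grown alongside it. We will also report its ratio to the parent, although that figure alone can conceal a substantial loss.

Each protein will be blotted in its single and combined strains. Reduced abundance will suggest competition, more strongly if droplet expansion with oleic acid partly restores production. A combination will be adopted only if it reproducibly exceeds the best single fusion.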